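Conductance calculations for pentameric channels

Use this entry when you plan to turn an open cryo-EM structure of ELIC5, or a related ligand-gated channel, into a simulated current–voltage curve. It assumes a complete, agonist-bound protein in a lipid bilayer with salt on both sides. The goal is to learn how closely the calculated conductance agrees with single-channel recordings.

1. Compare both polarities with recordings. ELIC5 restrained to deposited coordinates looks right outward but conducts about fourfold too little inward. Keep deposited coordinates if both directions match, and continue below if ion entry is selectively low.
2. Free the backbone gradually to avoid a sudden jolt. Use 5 kcal/mol/Å² for 5 ns, a 20 ns release and a 25 ns equilibration.
3. Simulate four replicates for about 1 µs without backbone restraints or voltage, anchoring the agonist at 0.25 kcal/mol/Å². This relaxation is what restores entry in ELIC5, and it is the first thing to try in its relatives.
4. Save at least two open, hydrated snapshots after the RMSD plateaus (500–600 ns for ELIC5). Inspect them, because other channels can collapse.
5. Restrain each backbone to its snapshot at 5 kcal/mol/Å² to preserve that state. Run 150 ns in triplicate at 0, ±100 and ±250 mV.
6. Expect ELIC5's rectification ratio to more than halve, with inward conductance near experiment and outward conductance about three-quarters high. Report both from the snapshot runs.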